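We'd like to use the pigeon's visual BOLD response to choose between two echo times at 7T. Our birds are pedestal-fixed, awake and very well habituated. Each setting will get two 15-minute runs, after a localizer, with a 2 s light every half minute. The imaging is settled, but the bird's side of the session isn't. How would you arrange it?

You are using a living subject as a constant test signal, and a subject with nothing to look forward to seldom stays constant. As vigilance slips, evoked responses probably weaken. Habituated pigeons fall asleep in the dark, so whichever echo time coincides with a nap could lose unfairly.

Alternate the settings, and have the birds drink throughout. With ethical approval, take their water away overnight. Offer about 0.2 ml at the beak tip for 1 s within every light, unconditionally, and restore free access when you finish. Working experience suggests that this holds their attention, though the gain hasn't been quantified.

Head motion during drinking is negligible with a rigid pedestal and the lower jaw free, and with fast spin-echo imaging, temporal signal-to-noise stays near its resting level. Echo-planar imaging is more sensitive to field changes from the moving jaw, so if you use it, first check both echo times during drinking. The response will include reward activity, but both settings share that. Measure it in the entopallium, record the jaw with a piezoelectric sensor, and compare runs in which drinking stayed steady.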